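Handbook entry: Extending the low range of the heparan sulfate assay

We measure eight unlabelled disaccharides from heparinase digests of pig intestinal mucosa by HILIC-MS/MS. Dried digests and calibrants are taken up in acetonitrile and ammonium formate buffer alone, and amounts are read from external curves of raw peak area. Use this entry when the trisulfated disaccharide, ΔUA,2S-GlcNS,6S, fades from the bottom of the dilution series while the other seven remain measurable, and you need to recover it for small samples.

When an assay includes a structural analogue as internal standard, the constant spike can contribute background that sets the detection floor for the analyte it most resembles. That would be the first thing to check. Our vials receive no internal standard, so that source is absent. Go straight to the usual causes of a weak, highly sulfated analyte.

1. Inject solvent blanks, then a fresh dilution series from low to high. This order keeps carryover out of the weakest standards, and fresh dilutions exclude a deteriorated working solution.

2. Acquire a full scan of the trisulfated standard alone. Look at its retention time for loss of about 80 Da, remembering that the m/z shift is about 40 if the ion stays doubly charged. Sulfate lost in the source depletes the precursor you select. If the loss is substantial, lower the source voltages and temperature one setting at a time.

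3. Search the same scan for sodium adducts and other charge states, because these divide the signal among several ions. Replace salt-contaminated solvents and select the strongest reproducible intact precursor.

4. Compare a freshly prepared low standard with one that has stood in the autosampler, and try another vial material. Adsorption takes its largest proportional toll at low concentrations. If the peak also tails, examine the column and metal surfaces in the flow path.

5. Add a known amount of the trisulfated disaccharide to a finished digest. Divide the gain in area by the area that the same amount gives in solvent. A value well below one indicates matrix suppression and calls for better cleanup or separation.

6. Recalibrate all eight disaccharides under the final conditions, since a change that helps one may weaken another. Confirm the lowest usable level with replicate standards before running small samples.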